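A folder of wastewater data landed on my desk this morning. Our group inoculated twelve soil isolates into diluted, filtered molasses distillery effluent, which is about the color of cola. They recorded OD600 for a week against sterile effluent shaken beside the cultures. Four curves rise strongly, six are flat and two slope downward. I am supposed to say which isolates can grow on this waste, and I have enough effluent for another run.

What contributes to these numbers? Each change is turbidity gained minus background absorbance lost. Sterile effluent cannot track pigment that bacteria remove. The strong rises indicate growth, but the flat curves could be growth balanced by fading, and the falling ones need not mean lysis. I know of this effect from C. thermocellum in poplar hydrolysate, so here it is only a possibility to test.

First I'll read sterile effluent against water to find the most that fading could hide. Then I'll repeat the cultures in triplicate, with effluent-free controls for the inocula. From time zero onward, I'll read every mixed sample against water, centrifuge it, and promptly read its supernatant at matching dilution and path length. Whole culture minus its own supernatant gives cell OD, and a rise beyond replicate noise counts as growth. Sterile effluent gets the same treatment to reveal precipitates. Cell counts will check the subtraction and any doubtful isolates.

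For now, I'll mark those eight as unresolved because they may be decolorizing the effluent.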